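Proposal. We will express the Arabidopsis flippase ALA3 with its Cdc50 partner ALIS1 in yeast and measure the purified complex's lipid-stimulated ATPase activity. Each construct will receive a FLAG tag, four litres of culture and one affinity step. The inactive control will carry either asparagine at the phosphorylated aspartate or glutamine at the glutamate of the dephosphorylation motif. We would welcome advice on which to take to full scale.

Review. Both options are meant to subtract a single function from an otherwise unchanged system. But components depend on one another, and an intervention can spread beyond its target, which then appears responsible for everything. Long-term RNA interference against one synaptic gene in flies can lower its working partners nearly as much as silencing them directly, possibly through coordinated regulation. I am borrowing only the pattern from that case.

Here, an attack on catalysis might also deplete ALA3 and ALIS1. Four litres could then leave you short of material, and the disappearance of a copurifying ATPase would be counted as lost ALA3 activity.

What separates your options is experience with yeast Drs2p–Cdc50p. Its aspartate mutant, D560N, yields very little of either subunit because expression falls, for reasons still unresolved. Its glutamate mutant, E342Q, is inactive and purifies like wild type. I therefore favour your second option, although the plant complex needs its own check. Grow both mutants beside wild type in small cultures, blot equal membrane protein for both subunits, and compare pilot yields per litre. Take the glutamine mutant forward if it shows normal amounts, similar background and no lipid stimulation.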